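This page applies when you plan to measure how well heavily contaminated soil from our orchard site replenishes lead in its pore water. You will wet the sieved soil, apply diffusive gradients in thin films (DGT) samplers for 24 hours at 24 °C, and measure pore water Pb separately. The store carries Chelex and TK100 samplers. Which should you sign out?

Start with Chelex, the best first choice even though its values are not proven true.

1. Deploy triplicates and divide their Pb concentration by pore water Pb to estimate resupply. TK100 reads about three to ten times higher, probably because it acidifies soil.
2. Before trusting or blaming TK100, calibrate both in stirred, pH-buffered Pb standard, because method or run offsets may contribute.
3. Then pair them in soil and measure pH at each face, since a gap with acidification at TK100 favours Chelex.

Report Chelex resupply, and save TK100 for Sr or combined Sr and Pb isotope work.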